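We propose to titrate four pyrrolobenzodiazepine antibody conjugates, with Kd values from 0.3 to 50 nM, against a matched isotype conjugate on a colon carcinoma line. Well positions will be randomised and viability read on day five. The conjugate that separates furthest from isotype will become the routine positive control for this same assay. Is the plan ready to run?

Edge evaporation is the common objection, but randomising positions keeps it from favouring any conjugate. More interesting is that the comparator can produce the measured response, which can leave no room for a real effect, much as light alone can erase the maze preference of control mice in optogenetics. Background killing probably explains why a moderate binder can resemble isotype in culture and yet excel in animals.

That may well happen to your weakest binder. It only misleads, however, when the plate is used to predict performance elsewhere. You want a reagent that gives a wide window on this very plate, and a masked conjugate would be poor at that whatever its merits in tumours. Run it as written and take the widest separation.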